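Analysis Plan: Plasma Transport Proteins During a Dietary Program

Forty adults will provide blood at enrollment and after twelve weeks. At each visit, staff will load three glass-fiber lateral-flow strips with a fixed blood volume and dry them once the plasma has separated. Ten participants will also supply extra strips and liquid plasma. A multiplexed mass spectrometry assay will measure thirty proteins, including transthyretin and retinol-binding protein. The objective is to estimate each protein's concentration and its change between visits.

Rationale. Cutting position is the main preparation variable to control. Protein yield per area can be close to twofold higher in the 5 mm adjoining the red cells than in the remaining plasma, where it tapers slowly. A punch placed differently at two visits could therefore mimic a dietary effect. Abundant and scarce proteins share this pattern, and hemolysis screening will not reveal it.

Step 1. Because the default window has narrow supporting evidence and the gradient's cause is unknown, we will first map our device. Triplicate strips from at least two participants will be divided into consecutive 5 mm sections from the red-cell edge. Recovery per area will be compared before normalization to identify where it flattens.

Step 2. Unless the map indicates otherwise, staff will discard the first 5 mm and extract the full-width segment from 5 to 20 mm as one sample. Small punches will not be used. Short plasma zones, unusual hematocrits, or changes in membrane or blood volume will require new mapping.

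Step 3. Plasma volume will be calculated as segment area times a factor calibrated for this window against matched liquid plasma.

Step 4. For each participant and visit, we will plot every protein's relative deviation from its replicate mean, strip by strip. Shared shifts will be corrected as response × (mean total protein across strips / this strip's total protein). Changes between visits will also be reported from raw values, since normalization can remove real differences in total protein.

Step 5. Each target must have a coefficient of variation below 20%. Its strip-to-liquid ratio will be examined across participants, because excellent overall correlation can conceal large individual biases. Red-cell proteins may read high, and hydrophilic or nucleic-acid-binding targets will be checked for low recovery. Agreement among replicates will be interpreted as consistency and will not be taken as proof of absolute accuracy.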